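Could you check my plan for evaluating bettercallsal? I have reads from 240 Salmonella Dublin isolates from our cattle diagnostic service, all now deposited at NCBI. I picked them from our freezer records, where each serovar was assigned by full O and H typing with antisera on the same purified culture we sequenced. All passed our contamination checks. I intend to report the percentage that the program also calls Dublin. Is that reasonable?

Yes, go ahead with the direct comparison. Extra work on the labels is needed when genomes are chosen by a database's precomputed serovar. Those predictions may not reproduce locally, so related serovars can enter the set and make a new tool look worse. Your names came from antisera applied to the cultures you sequenced, and depositing the reads does not change that. You have no stored prediction to adjudicate with antigen trees or genome clustering.

Run bettercallsal on all 240 read sets with fixed settings, recording the software version and reference database date. Decide beforehand that a match means a single call of Dublin. Divide the matches by 240 and give a 95% binomial confidence interval, such as the Wilson interval. List other serovars, multiple calls and missing calls separately, and follow up any discrepancies with your usual checks of coverage and sample identity.

Describe the result as agreement with conventional serotyping for Dublin in your collection. To learn how often other serovars are wrongly called Dublin, you would need to include those too.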